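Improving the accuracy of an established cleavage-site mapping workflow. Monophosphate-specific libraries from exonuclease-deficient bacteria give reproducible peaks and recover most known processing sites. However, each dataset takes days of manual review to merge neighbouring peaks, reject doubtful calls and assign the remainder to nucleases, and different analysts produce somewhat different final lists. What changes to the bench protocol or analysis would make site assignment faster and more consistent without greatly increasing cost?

I would replace most of the manual review with a fixed, scripted set of rules, calibrated on the datasets you have already curated. The libraries are reproducible, so the biggest gain is in analysis and needs no new sequencing.

Count read 5′ ends at single-nucleotide resolution, separately by strand. As starting thresholds, require at least 10 reads and fivefold to tenfold enrichment over the surrounding 50 to 100 bases in at least two replicates. Take the strongest peak, absorb weaker ones within about three bases, and repeat, which stops neighbouring sites chaining into one. Record each cluster's summit, width and member positions. Automatically flag rRNA, tRNA, repeats and transcription starts, since pyrophosphate removal also produces monophosphate ends.

For assignment, the best bench investment is a reference panel of endonuclease deletions or depletions in the same exonuclease-deficient background, ideally in triplicate. Test cluster counts with DESeq2 or edgeR, accounting for transcript abundance so that lower expression isn't mistaken for lost cleavage. A fourfold relative drop at a 5% false discovery rate is a reasonable starting rule. Call these sites nuclease-dependent, since effects can be indirect, and allow an unassigned category. Motifs and predicted structure are cheaper evidence when mutants are impractical, but they work poorly for loosely specific enzymes such as RNase Y. If your strain is Bacillus subtilis lacking RNase J1, have the script check unassigned peaks for an EndoA motif just upstream. EndoA's unligatable 5′ hydroxyl ends can be trimmed to monophosphates in that background, giving peaks two bases downstream of the cut and sometimes four or more. Group these as one candidate site.

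Adding a UMI of 8 to 10 random bases at the ligating end of the adapter costs little, exposes PCR duplicates and reduces ligation bias. If start sites cause many disputes, add one comparison with and without pyrophosphatase. If the difficulty is separating cuts from trimming stops, matched 3′ end libraries from a 3′ exonuclease mutant are more useful, because adjacent ends support a single cut. Dephosphorylate that RNA before ligation to include ends carrying 3′ or cyclic phosphates.

Tune the thresholds on half your known sites and agreed rejects, test on the remainder, then freeze them. Have two analysts independently review only the borderline calls and about 50 random accepted ones, turning recurring disagreements into rules for the next version.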